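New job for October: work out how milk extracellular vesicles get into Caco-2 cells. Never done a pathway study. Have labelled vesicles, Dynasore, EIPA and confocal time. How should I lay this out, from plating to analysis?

I'd start with a short inhibitor experiment on undifferentiated cells. Seed about 20,000 to 30,000 cells per square centimetre in collagen-coated glass chambers and use them at 60 to 70% confluence, usually two or three days later. If your question is intestinal absorption, confirm the result in 21-day Transwell monolayers, which you should seed early.

First, try three vesicle doses, roughly 5, 20 and 50 µg protein/mL, for 30, 60 and 120 minutes. Pick the lowest dose and shortest time giving a clear, still rising signal. Include dye without vesicles taken through the same cleanup, because lipophilic dyes form convincing puncta by themselves.

For the main experiment, pretreat for 30 minutes with 80 µM Dynasore, 25 to 50 µM EIPA or matched DMSO, and keep the drugs present during uptake. Use serum-free medium throughout, since serum binds Dynasore. Add untreated cells, a no-vesicle blank and a 4°C binding control. In parallel wells, check that Dynasore blocks fluorescent transferrin (25 µg/mL, 10 minutes) and EIPA blocks fixable 70 kDa dextran (0.5 mg/mL, 30 minutes), and check viability.

Stop with cold washes, outline the surface with fluorescent wheat germ agglutinin on ice, fix in 4% paraformaldehyde for 15 minutes and stain the nuclei. Avoid detergent, which extracts membrane dyes. Take z-stacks at fixed settings, choosing fields in the nuclear channel. Sample islands consistently, because edge cells often take up more.

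Measure background-subtracted intracellular intensity in about 100 cells per condition, normalise to DMSO for plotting, and repeat on three separate days, using days as your replicates.

Inhibition by Dynasore suggests dynamin-dependent uptake, while inhibition by EIPA suggests macropinocytosis, and partial effects of both are common. If a drug lowers uptake, repeat the 4°C binding control on cells pretreated with it or DMSO, since any loss of attachment could pass for blocked entry. Both drugs have off-target effects, so confirm with siRNA against dynamin-2, clathrin heavy chain or PAK1 before naming a pathway.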